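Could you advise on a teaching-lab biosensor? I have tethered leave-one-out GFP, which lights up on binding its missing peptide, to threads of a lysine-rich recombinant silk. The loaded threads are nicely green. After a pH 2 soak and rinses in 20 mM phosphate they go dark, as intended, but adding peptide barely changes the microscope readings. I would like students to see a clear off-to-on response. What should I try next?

Put concentrated NaCl in both the acid soak and the refolding rinses, starting at 1.25 M. Your silk is positive, and the emptied GFP pocket is rimmed with negative residues. In dilute buffer the two probably cling together as the pH rises, leaving peptide no way in. Darkness alone therefore doesn't show that a thread is ready.

1. Soak threads in 100 mM glycine-HCl, pH 2.0, plus the NaCl.
2. Rinse three times in 100 mM sodium phosphate, pH 8.0, at the same NaCl concentration.
3. Leave half overnight at 25°C in 120 µM peptide, 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Give the rest buffer alone.
4. Repeat with stripping and rinsing salt from 0.5 to 1.5 M in 0.25 M steps, and keep the best ratio between the halves, corrected for thread width.

If both halves stay dark, raise the salt. If both glow, lower it or use thinner threads. The usual 1.0–1.25 M window rests on limited work with Ultrabithorax fibers, so let this series decide for silk.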